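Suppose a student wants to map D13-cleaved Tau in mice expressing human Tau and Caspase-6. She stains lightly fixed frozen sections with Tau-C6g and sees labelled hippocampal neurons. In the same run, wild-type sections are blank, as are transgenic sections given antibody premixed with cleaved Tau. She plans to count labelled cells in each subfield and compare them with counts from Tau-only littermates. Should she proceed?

You may remember that this antibody can mislead us. In paraffin sections after alkaline heat retrieval, it can label wild-type mouse brain, although mouse Tau lacks the epitope. When that happens, an unknown target could explain all the staining, and we turn to a denaturing blot with digested recombinant Tau as the standard.

Now look at what she has. Under her conditions, tissue without the epitope is blank, and cleaved Tau competes the signal away. Both controls contain the primary antibody, so they test what it actually binds. The cross-reaction that would have stopped us is absent from her preparation.

So yes, she should count. She should choose matching anatomical levels, hold the imaging settings and threshold constant, and score the slides without knowing the genotypes. She then compares labelled cells per unit area, treating each mouse as one observation. An increase over Tau-only littermates would support a contribution from Caspase-6. She should carry the same controls through later batches, but she has no reason to give up her map for a homogenate.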